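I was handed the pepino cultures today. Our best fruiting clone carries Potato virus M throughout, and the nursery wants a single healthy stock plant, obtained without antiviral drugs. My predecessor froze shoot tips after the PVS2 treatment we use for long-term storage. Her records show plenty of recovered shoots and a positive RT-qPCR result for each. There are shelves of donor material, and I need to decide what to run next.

Her protocol was designed to keep cells alive, and that probably includes infected cells close to the meristem. I am tempted to give less PVS2 and let ice do more damage, but with stubborn potato viruses that loses shoots without curing the rest. A moderate increase is no more promising, nor is a long soak without nitrogen. I need to lengthen exposure until just 3–5% of frozen tips regrow.

The basis for this is slim and comes from potato, so pepino needs its own calibration. I will begin with 120, 135 and 150 minutes at 22°C, freeze every group, and shift the range if necessary. Only organized shoots will count, since living tissue often goes no further.

How many tips will I need? If I assume that 3% regrow and a third of those are clean, my yield y is 0.01. For a 95% chance of at least one success, ln(0.05)/ln(1−y) gives about 300, so I will cut 400. I will trust a line only if RT-qPCR is negative at three months and again after three greenhouse months.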